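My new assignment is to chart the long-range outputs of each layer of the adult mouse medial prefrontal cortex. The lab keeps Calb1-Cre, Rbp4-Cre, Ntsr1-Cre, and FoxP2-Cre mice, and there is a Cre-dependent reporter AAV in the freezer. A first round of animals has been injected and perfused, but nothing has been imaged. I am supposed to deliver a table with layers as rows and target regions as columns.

I can't name the rows from the catalog descriptions, because those mostly come from primary cortex. Here I could assign axons to the wrong layer or discard a good brain.

Ntsr1-Cre worries me most, since labs get different answers. GN220 can yield relatively few layer 5a cells, none in layer 6, and dense accumbens axons that spare the ventral tegmental area (VTA). A line listed as GN209 can yield mainly layer 6, scattered layer 5 cells, and dense mediodorsal thalamic axons. Whether the founder accounts for that hasn't been tested.

I expect Calb1-Cre mainly in layer 2/3, reaching accumbens but not VTA, and Rbp4-Cre in layer 5 plus some 2/3, reaching both. FoxP2-Cre is my better bet for layer 6, though it includes some layer 5 and reaches VTA as well as thalamus. The evidence is thin, so I'll check everything here.

1. I'll establish exactly which Ntsr1 line we keep.
2. I'll put the same virus into primary motor cortex of separate mice. Normal labeling there would make a bad line or virus unlikely.
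3. I'll counterstain with calbindin for layer 2/3, Ctip2 for 5b and 6, and FoxP2 for 6. Layer 5a falls between calbindin and Ctip2, and a parvalbumin-poor layer 2/3 identifies prelimbic cortex.
4. I'll immunostain the reporter and count cells before writing "absent" anywhere. Native fluorescence misses thin fibers, and sparsely labeled brains may lack thalamic axons.
5. I'll survey the whole brain every 300 micrometers, always covering accumbens and thalamus. Calbindin will outline accumbens, and tyrosine hydroxylase will outline VTA.
6. I'll compute axon length over imaged volume and take ratios between targets within each animal.
7. I'll confirm with retrograde tracers, expecting roughly nine in ten accumbens-projecting cells in layers 2/3 and 5a, and nearly all VTA-projecting cells deeper. Markers overlap too much between projection classes to establish targets alone.

Each row will carry the line's name and the layers I actually see.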